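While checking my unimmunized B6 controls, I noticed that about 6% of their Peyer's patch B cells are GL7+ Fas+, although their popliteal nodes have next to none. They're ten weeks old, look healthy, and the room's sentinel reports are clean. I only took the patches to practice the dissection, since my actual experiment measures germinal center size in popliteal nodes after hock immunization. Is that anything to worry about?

No, that's normal. Peyer's patches have ongoing germinal centers driven by gut microbes and food antigens, even in healthy, unimmunized SPF mice, and 6% of B cells is an ordinary figure. The nearly negative popliteal nodes are the baseline that matters for your hock immunizations, so carry on as planned.

Since you can now dissect them, the patches make a handy positive control for your GL7 and Fas staining and for placing the germinal center gate.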